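Division cancels a nuisance only if it affects top and bottom proportionally. The calcium dye Fura-2 is read as a ratio of signals at two excitation wavelengths. When these fade at unequal rates, the ratio drifts, so experimenters must record enough baseline beforehand to estimate the drift.

Urine metabolites are divided by osmolality, a measure of overall concentration. Some signals don't dilute with the urine, and so appear to rise after drinking. As with the dye, the correction itself produces a change.

Exercise.

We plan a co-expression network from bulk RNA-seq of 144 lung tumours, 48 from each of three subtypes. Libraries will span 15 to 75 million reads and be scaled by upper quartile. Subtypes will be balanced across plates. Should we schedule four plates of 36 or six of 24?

Solution. One divisor is being trusted for many signals, and any that respond differently will acquire trends. Genes resemble the metabolites, and the scaling factor resembles osmolality. Shared trends would add false network links, and opposed trends would erase true ones. As with Fura-2, the design must let us estimate the error.

Many genes' counts aren't proportional to library size, even within one plate. Choose four plates, giving the 12 samples per subtype per plate needed for RUV-III pseudo-replicates. After scaling, check whether about 95% of genes have Spearman correlations with log library size within ±0.17. If clearly fewer do, average the three largest and three smallest libraries separately in each dozen, and use those pairs for gene-wise correction.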